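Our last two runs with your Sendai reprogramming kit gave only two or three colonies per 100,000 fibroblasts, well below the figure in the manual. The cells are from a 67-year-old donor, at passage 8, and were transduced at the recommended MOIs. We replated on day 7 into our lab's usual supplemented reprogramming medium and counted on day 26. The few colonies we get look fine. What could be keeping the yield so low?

My best bet is the cells. Fibroblasts from a 67-year-old at passage 8 often reprogram much less efficiently than the young cells typically used for benchmarks. I'd consider these causes in order:

- The culture may be nearing senescence. Look for large, flat cells and doubling times beyond about two to three days. Use the earliest vial available, test for mycoplasma and transduce at 30 to 60% confluence. Culture in 5% oxygen can help.
- Your medium may be contributing, depending on its supplements. Serum can favour fibroblast overgrowth, and inhibitors carried over from another protocol can be toxic or mistimed. If it contains the G9a/DNMT1 inhibitor CM272, omit that, since it can block Sendai reprogramming, probably by inducing antiviral genes. Replate in plain fibroblast medium, then switch to unsupplemented Essential 8 on day 8.
- Delivery may be weak. Use the lot-specific titres, a same-day cell count and virus that has never been refrozen. If Sendai staining on day 3 is sparse, try doubling the MOIs.

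To separate these in one run, transduce a young control line alongside your donor and split both between the two media. Poor donor yield alone implicates the cells, rescue in plain medium implicates yours, and poor yield everywhere suggests delivery.

Meanwhile, pick the colonies you have and keep the plates until day 35 for latecomers. Three validated clones are usually enough. If you need more, replate all the day 7 cells or start from the donor's blood.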